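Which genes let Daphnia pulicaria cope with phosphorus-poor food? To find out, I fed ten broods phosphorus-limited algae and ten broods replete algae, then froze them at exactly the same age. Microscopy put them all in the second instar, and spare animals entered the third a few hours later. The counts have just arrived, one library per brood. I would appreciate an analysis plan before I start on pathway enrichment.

Establish where each brood stood in its molt cycle before comparing diets. Sharing an age and instar still allows distinct sub-stages, whose signature can exceed the treatment's. If poor food slowed your animals, enrichment might report suppressed cuticle synthesis simply because they had not started it yet.

Pull out the orthologs of kkv and nvd1, which rise as molting approaches. Their use rests on one D. pulex clone, so check that they agree in your species. Map both onto a PCA of your 500 or so most variable genes to identify sub-stages.

Next, count broods per diet in each sub-stage. Keep comparisons inside those with both diets replicated, and disclose what you set aside. No split means no exclusions.

For finer differences, define phase as PC1 of the two variance-stabilized markers. Run a likelihood-ratio test with `~ phase + diet` as the full model and `~ phase` as the reduced one, and use that for enrichment.

If the diets' scores never overlap, these samples cannot distinguish nutrition from timing. Report any phase shift too, since adjustment removes its consequences.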